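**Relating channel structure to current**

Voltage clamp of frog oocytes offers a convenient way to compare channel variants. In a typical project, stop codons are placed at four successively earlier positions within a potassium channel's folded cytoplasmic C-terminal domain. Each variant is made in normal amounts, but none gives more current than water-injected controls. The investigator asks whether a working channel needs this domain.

Answering requires a channel with the whole domain removed. All four variants retain a fragment that could misfold or obstruct trafficking or gating, so current may reappear when the truncation goes further. Normal protein levels cannot exclude this.

Place stops at several positions in the linker preceding the domain. Record background-subtracted current as a percentage of wild type, and repeat with independent clones. Even a small, reproducible current shows that the domain is dispensable for conduction in oocytes. Recovery is not assured, but without this test the requirement remains unresolved.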